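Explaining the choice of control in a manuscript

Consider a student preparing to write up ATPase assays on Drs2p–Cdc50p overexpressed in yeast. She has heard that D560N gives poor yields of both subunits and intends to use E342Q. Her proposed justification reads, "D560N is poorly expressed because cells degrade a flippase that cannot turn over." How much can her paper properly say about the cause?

The low yield can be stated plainly, but its cause is unknown. Her sentence asserts degradation, which yield alone cannot demonstrate. It also blames inactivity, which is insufficient: E342Q is likewise inactive, yet purifies with Cdc50p in wild-type amounts.

The choice of control needs no mechanism to justify it. She should write, "For unknown reasons, D560N greatly reduces expression and recovery of both subunits when the complex is overexpressed in yeast. We therefore chose the dephosphorylation mutant E342Q, which gives normal yields and lacks detectable PI4P-dependent ATPase activity."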